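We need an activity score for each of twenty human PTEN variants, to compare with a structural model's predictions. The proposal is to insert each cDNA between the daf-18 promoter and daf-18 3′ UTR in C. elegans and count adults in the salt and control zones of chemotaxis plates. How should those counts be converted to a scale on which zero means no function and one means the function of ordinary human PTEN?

Zone counts arise from behavior, which reflects both the protein's activity and how the locus expresses it. Each plate yields I = (A−B)/(A+B), with A animals at salt and B at control.

Assume, as a simplification, that mean I = N + E×a, where N is the null's mean, a is relative activity, and E is the rescue that the layout supports. The reference has a = 1, so its mean R equals N + E. A variant with mean V therefore scores

a = (V−N)/(R−N).

Everything depends on R clearly exceeding N. Between the native promoter and 3′ UTR, correctly inserted, transcribed PTEN can behave like a deletion, leaving noise divided by noise.

At least partial rescue is obtained with the daf-18 promoter, GFP::T2A, PTEN, the unc-54 3′ UTR and a retained selection cassette. Which difference raises E is unresolved, so reproduce them all. Because E must cancel, every variant needs that identical layout.

Build this reference first, and start the twenty variants once replicate plates separate it from a matched null, assayed with wild type on the same day.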